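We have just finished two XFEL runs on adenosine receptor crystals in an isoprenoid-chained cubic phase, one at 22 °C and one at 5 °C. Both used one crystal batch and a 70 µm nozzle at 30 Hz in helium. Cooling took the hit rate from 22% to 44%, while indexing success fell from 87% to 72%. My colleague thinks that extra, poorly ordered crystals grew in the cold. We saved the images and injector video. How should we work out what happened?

Start with the video, because a change in flow could explain both numbers without any new crystals. Lipid that remains cubic can become stiff on cooling, leave the nozzle broader, and build into blobs where the pulses would normally sever it. More material in the beam means more hits and more multiple hits.

1. Confirm that your composition is cubic at 5 °C. Sharp wide-angle rings would point to ice or crystallized lipid and rule out this reasoning.

2. Average several dozen beam-on diameters per run. With r as the cold-to-warm ratio, predicted hits are 1 − 0.78^r. This is approximate and may fall short.

3. Compare indexing with the expected single-crystal fraction, −(1 − H)ln(1 − H)/H, where H is the hit fraction. It gives 88% warm and 74% cold, so overlap alone could account for your decline.

4. Since the mechanism is not widely tested, search the failures for superimposed lattices, try multi-lattice indexing, and compare quality by merging equally sized sets.

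If those checks agree, keep the cold conditions. They delivered 32 indexed frames per hundred shots, against 19 when warm.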